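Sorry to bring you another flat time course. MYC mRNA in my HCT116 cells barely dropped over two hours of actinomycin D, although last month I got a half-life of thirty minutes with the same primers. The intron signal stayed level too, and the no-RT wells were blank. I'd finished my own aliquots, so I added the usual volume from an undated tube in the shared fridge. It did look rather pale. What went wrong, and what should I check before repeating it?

The actinomycin D was most likely degraded or too dilute. Intron signal should collapse within 15 to 30 minutes of a block, so yours says transcription continued. The pale color fits, since a typical stock is strongly yellow to orange. That tube may have suffered from light and age, or been someone's working dilution.

Make a fresh stock at 1 to 5 mg/mL in DMSO and freeze dated, single-use aliquots at −20°C in the dark. Recalculate the volume to match last month's final concentration, typically 5 µg/mL, since low doses mainly inhibit Pol I. If you're curious, compare old and new stocks at about 440 nm, but I wouldn't reuse the old one whatever it reads.

Before the full repeat, treat wells with fresh drug or DMSO and harvest at 0, 30 and 60 minutes. The intron signal should be largely gone by 30 minutes, with MYC mRNA down to roughly a quarter to a third by 60. Check the raw Cq values too, and normalize to a stable transcript such as GAPDH.

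If the intron stays level with fresh drug at a confirmed dose, try 1 µM triptolide as an independent block. And there's no need to apologize, because your intron control did its job, and this run gives you no reason to doubt last month's half-life.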